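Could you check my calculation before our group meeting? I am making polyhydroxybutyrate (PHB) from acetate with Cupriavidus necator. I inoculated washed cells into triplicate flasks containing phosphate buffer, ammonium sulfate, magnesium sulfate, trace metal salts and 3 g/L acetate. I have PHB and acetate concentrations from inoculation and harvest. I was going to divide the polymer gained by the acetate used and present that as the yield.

A quick calculation would wrongly credit acetate with polymer made from other nutrients if the broth held much yeast extract or peptone. That would call for acetate-free controls and a defined medium. Your recipe already has acetate as its only carbon source, and you washed the inoculum, so go ahead as planned.

For each flask, calculate (final PHB − initial PHB) / (initial acetate − final acetate), with everything in g/L. Present the mean and standard deviation of the three yields. You need no supplement correction or change of medium.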